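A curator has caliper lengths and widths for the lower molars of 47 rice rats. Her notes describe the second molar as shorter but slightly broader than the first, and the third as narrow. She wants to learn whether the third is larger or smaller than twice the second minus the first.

The broad second molar and narrow third matter here. Since area is length L times width W, the scaled deviations are:

D(length) = L3/L1 − 2(L2/L1) + 1

D(area) = (L3/L1)(W3/W1) − 2(L2/L1)(W2/W1) + 1

Her widths shrink the first term and enlarge the subtracted one, so area can fall below prediction while length exceeds it. Neither measure is demonstrably better. She should therefore calculate both for every rat, bootstrap 95% intervals for the means, and report each direction separately. A single verdict requires both intervals on the same side of zero.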